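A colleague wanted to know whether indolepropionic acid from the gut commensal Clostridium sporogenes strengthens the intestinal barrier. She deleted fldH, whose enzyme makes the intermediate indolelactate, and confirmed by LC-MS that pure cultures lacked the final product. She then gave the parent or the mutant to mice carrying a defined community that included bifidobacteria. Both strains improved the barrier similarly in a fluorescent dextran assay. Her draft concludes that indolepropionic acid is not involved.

Knocking out an early step and checking a pure culture is the standard approach, but it assumes that nothing in the animal replaces the missing intermediate. Many bifidobacteria release indolelactate, and this mutant retains the enzymes that process it. It could be making indolepropionic acid in every mouse, so a larger cohort would not help. Nor would a regulatory mutant settle the question, unless the later steps were shown to be inactive.

I recommend the following revision.

First, chart the pathway and identify which stable intermediates could arrive from the diet, host or community. Indolelactate is the leading candidate.

Second, and most importantly, block the pathway beyond that entry point. Make an in-frame deletion of the dehydratase gene fldC in the same parent. Compare the parent and both mutants in mice with the same community and diet.

Third, culture all three with and without indolelactate, at a dose that does not impair growth. Measure the product by LC-MS and test extracts on epithelial monolayers. Include solvent and indolelactate-only controls, since the intermediate can affect host cells itself.

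Fourth, interpret the experiments jointly. A weaker barrier with only the fldC mutant, together with chemical rescue of fldH but not fldC, points to borrowed precursor. A weaker barrier with both mutants would favor internal synthesis. No loss with either would suggest that the product is dispensable in these mice.

Finally, complement fldC, compare colonization, and measure intermediate and product in cecal contents. These enzymes also process other aromatic acids, so measure those products too. Any bifidobacterium tested as a donor must be unable to make indolepropionic acid.

Cross-feeding remains only a possibility until these checks are done. For now, the draft can say that fldH is dispensable for the barrier effect, while the metabolite's contribution is still open.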